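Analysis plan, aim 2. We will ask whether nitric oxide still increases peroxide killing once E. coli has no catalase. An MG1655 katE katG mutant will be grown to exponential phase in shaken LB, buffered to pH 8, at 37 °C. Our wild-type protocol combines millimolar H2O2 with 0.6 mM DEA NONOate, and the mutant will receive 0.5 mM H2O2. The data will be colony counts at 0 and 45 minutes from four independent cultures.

The donor will be reduced along with the peroxide. Although 0.6 mM works better in wild type, it fails to sensitize this mutant, whereas 0.06 mM increases killing through blocked respiration and the flavin reductase Fre. Why the higher dose fails is unsettled, but using it alone would wrongly identify catalase as NO's only target.

After confirming that peroxide alone arrests growth without killing, we will split each culture among 0, 0.06 and 0.6 mM donor, each with and without H2O2. Survival, S, will be the final count divided by the starting count. A combination will count as sensitizing when S(both) falls below S(donor) × S(H2O2) by more than replicate scatter. We will check the pathway by also deleting fre, which nearly abolishes low-dose sensitization.

If neither dose sensitizes, we will try more doses of both agents and more sampling times before reporting no detectable effect, which would not exclude another target. If 0.6 mM sensitizes under our conditions, we will keep it. If only 0.06 mM does, we will treat the high-dose result as a false negative and continue at 0.06 mM.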